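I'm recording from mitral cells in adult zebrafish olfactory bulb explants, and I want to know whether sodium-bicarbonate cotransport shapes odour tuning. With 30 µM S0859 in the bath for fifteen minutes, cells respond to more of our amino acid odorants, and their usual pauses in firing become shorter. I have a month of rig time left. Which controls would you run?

Most people would start with vehicle, washout and a monocarboxylate transport inhibitor. None of these excludes the main alternative. At 50 µM, S0859 can shut down postsynaptic GABA-A responses in a few minutes while glutamatergic excitation continues, which could broaden tuning and shorten pauses. Its potency at 30 µM or in fish tissue is not established, so measure that first.

Patch mitral cells in tetrodotoxin, using a whole-cell solution with defined chloride and ample pH buffer. Puff 30 µM isoguvacine at several holding voltages before, during and after your fifteen-minute exposure. Obtain g from I = g(V − E_GABA), calculate 1 − g_drug/g_baseline, and do the same for vehicle.

If the drug removes more conductance than vehicle does, find a gabazine dose that removes as much and rerun your odour panel. Comparable broadening would show that disinhibition could explain the tuning.

Then plan a genetic test, verified by pH recovery. Credit the transporter only if its loss broadens tuning without reducing GABA-A conductance. For now, report that S0859 broadens tuning and that these two mechanisms remain unresolved.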